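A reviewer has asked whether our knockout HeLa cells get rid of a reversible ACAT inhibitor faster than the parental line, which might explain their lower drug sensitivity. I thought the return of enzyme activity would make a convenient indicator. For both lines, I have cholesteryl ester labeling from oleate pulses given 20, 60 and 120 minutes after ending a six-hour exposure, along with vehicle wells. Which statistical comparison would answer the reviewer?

No test on those counts can isolate drug loss. Cholesterol accumulates around inhibited ACAT and fuels above-normal esterification once washing begins. A knockout that simply accumulates more would appear to shed the drug sooner, even with unchanged total cholesterol.

Remove that variable by giving solubilized enzyme a uniform cholesterol excess. Collect triplicates of both lines before and after washing, with matched vehicles, in lysis buffer containing 2.5% CHAPS and 1 M KCl. Put 10 µL into 100 µL phosphatidylcholine/cholesterol/taurocholate micelles (11.1, 1.8 and 9.3 mM), and hold on ice for five minutes. Incubate with about 10 nmol radioactive oleoyl-CoA plus albumin for ten minutes at 37°C. Extract, separate by TLC, and count cholesteryl ester.

Express net counts per milligram as a percentage of each line's own time-matched vehicle, then test the genotype-by-time interaction across independent experiments.

In both lines, check assay linearity and that dose-dependent inhibition survives lysis of unwashed cells. Faster recovery from comparable starting inhibition would support faster drug loss, which measuring cellular drug directly could confirm.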